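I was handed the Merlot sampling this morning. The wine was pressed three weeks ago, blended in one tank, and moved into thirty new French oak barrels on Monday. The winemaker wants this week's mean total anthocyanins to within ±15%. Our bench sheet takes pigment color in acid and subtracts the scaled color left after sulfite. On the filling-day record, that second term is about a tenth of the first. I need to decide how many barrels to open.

Most people would assume a coefficient of variation (CV) of 10–15%, sample a handful of barrels, and check the interval afterward. Is there any reason for me to do otherwise?

There would be after a year in oak. Once about half the pigment is polymerized, this subtraction leaves a small remainder, and modest changes in either reading become large relative changes in the answer. The between-barrel CV can then reach 30–50%, and I would pilot liquid chromatography or the pH-differential assay before committing to dozens of barrels.

Here, though, about nine tenths of the total survives the subtraction. A 3% shift in the acid reading moves my answer by only about 3.3%. The wine also left a common tank just days ago. The ordinary plan fits.

1. I will use 15% as a provisional CV. It is an assumption that my samples will check.
2. I need the smallest n for which t × CV/√n is at most 15%, using the 95% t value with n − 1 degrees of freedom. Six barrels give 2.57 × 15/√6, or 15.7%. Seven give 2.45 × 15/√7, or 13.9%, so I will take seven.
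3. I will draw the barrel numbers at random, sample each at the same depth, and keep the samples separate so that I can see their spread.
4. I will run our usual assay in triplicate and average within each barrel. That gives me seven independent values.
5. I will divide their standard deviation by their mean to get the actual CV, then report the mean with the interval achieved. If it is wider than ±15%, I will recalculate n and open more barrels.

I will label the result as applying to this week's wine. Seven barrels go on tomorrow's work order.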